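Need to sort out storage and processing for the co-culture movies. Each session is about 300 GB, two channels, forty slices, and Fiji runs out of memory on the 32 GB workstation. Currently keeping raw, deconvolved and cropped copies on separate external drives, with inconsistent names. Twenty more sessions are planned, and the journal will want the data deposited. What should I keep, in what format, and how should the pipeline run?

I'd keep the raw files, metadata, scripts and results, and treat deconvolved and cropped copies as regenerable. Twenty more sessions means 6 TB of raw data, so I'd budget about 12 TB plus backup, depending on the backlog.

1. I'll consolidate the native files on institutional storage, read-only, with a second copy elsewhere. Nothing gets deleted until checksums match.
2. Names will follow date_strain_condition_replicate, with one spreadsheet recording old names, pixel size, z-step and frame interval. Multi-file datasets get only their folders renamed, since internal links can break.
3. I'll convert working copies to losslessly compressed OME-Zarr with bioformats2raw, on a 2 TB SSD. OME-TIFF is better if my deconvolution software cannot read Zarr.
4. For browsing, I'll use Bio-Formats virtual stacks or maximum projections, with Fiji's memory capped at about 24 GB.
5. A script will crop with a margin, deconvolve and measure one timepoint at a time, saving coordinates and settings. Even at 2048 by 2048 pixels and 16 bits, a timepoint is only about 670 MB, so the workstation should cope. If deconvolution is too slow, it goes to a cluster.
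6. I'll deposit the raw data behind the paper in the BioImage Archive, contacting them early about the volume, and archive the code on Zenodo.

Before deleting any derived copies, I'll check that the pipeline reproduces one existing session.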